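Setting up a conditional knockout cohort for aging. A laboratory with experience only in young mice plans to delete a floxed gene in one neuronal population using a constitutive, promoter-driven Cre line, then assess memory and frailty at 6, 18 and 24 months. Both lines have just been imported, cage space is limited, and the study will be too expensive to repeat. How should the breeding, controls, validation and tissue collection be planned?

Validate the cross before committing the aging cohort. Constitutive Cre confounds development with aging, so use CreER or viral Cre if the question concerns adult loss.

1. Check both lines' substrain by SNP panel, and backcross if mismatched.
2. Breed Cre-positive flox/flox to Cre-negative flox/flox, keeping Cre hemizygous and transmitting it through the sex less prone to germline recombination. Genotype every pup for the deleted allele too.
3. Use floxed littermates as controls, plus Cre-only mice and their wild-type littermates at least at the oldest age, since Cre can have its own effects.
4. Map recombination with a reporter such as Ai14, including peripheral tissues. Confirm target RNA or protein loss directly, both young and old.
5. Calculate power, expecting roughly 15 per sex and genotype at 24 months. Enroll 22 to 25 to cover attrition, plus any scheduled for earlier harvest.
6. Follow one cohort longitudinally to save cages, accepting some practice effects. Cohouse genotypes, test blind, use the 31-item frailty index, and check vision and mobility before interpreting memory.
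7. Harvest small satellite groups at 6 and 18 months. Fix one hemisphere, freeze the other, bank plasma and organs, and record tumors.

Agree on humane endpoints for old mice with your veterinarian beforehand, and cryopreserve both lines.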